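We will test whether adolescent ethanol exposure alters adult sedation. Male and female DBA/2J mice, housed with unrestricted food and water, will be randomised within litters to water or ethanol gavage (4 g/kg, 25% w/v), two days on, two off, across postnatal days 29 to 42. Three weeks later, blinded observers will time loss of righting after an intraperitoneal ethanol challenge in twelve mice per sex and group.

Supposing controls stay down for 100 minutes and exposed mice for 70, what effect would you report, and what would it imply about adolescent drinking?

Ethanol at 25% w/v is about 32% by volume, so it can irritate the stomach in a way that water gavage does not. If that reduced feeding and growth, it could change how the adult challenge dose distributes. However, rest days, unrestricted food, three weeks of recovery and dosing by current weight make a nutritional difference large enough to explain 30 minutes unlikely, and your weight records should reveal one.

The other consideration is that mice can right themselves sooner either because they clear ethanol faster or because they recover at a higher brain concentration. Enzyme induction generally fades within days, so I would favour reduced neural sensitivity or faster acute tolerance. Blood ethanol at righting would check this: higher concentrations in exposed mice would support functional tolerance, while similar concentrations would point to altered disposition.

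I would report that adolescent exposure shortened adult loss of righting by 30 minutes, or 30%, giving the confidence interval and estimates for each sex, with litter accounted for. This implies that binge-level exposure in adolescence can leave a reduced sedative response that persists into adulthood in these mice. It would not establish greater voluntary drinking, and calling the effect specific to adolescence would require an adult-exposed group.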